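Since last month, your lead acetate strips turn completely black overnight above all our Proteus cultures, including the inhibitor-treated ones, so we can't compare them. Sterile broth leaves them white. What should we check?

Check the exposure time first, because the strips are most likely saturating. Proteus makes abundant H₂S, and even a strongly inhibited culture can blacken a strip overnight. White strips over sterile broth argue against spontaneous darkening. Start cultures at the same OD, add fresh strips in mid-log phase, and photograph them at 15, 30, 60 and 120 minutes. Compare them while the untreated strip is still brown, keeping culture volume, headspace and strip height identical. If the treatments separate early, just use that shorter window.

Since this began last month, next check whether the medium changed. A new peptone lot, more cysteine or added thiosulfate can raise output considerably, as can a heavier inoculum or tighter caps. Thiosulfate matters especially because Proteus reduces it by a route that inhibitors such as AOAA and propargylglycine don't target. Compare old and new medium side by side, or use washed cells in buffer with 0.5 to 1 mM cysteine as the only sulfur source.

If treated and untreated cultures darken equally fast even at short exposures, make a fresh inhibitor stock, run a dose series and restart from your frozen strain. Check culture pH as well, since an acidic inhibitor stock pushes more H₂S into the headspace and can hide inhibition.

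A change in strip sensitivity is also possible if you opened a new lot around then. Hang old and new strips over the same culture for a short exposure, and if they differ clearly, send the lot numbers and photographs to technical support.

If you still can't get a usable window, fix samples in zinc acetate and measure sulfide by the methylene blue assay, diluting into the standard curve's range and normalizing to OD. That is also the better method for reporting percent inhibition.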